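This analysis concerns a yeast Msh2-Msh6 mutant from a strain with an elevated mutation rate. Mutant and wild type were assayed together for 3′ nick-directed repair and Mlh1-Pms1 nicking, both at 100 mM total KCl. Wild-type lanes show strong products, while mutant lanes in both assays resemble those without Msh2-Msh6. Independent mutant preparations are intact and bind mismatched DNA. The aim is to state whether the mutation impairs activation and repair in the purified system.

A second salt concentration is needed before declaring a mutant proficient, because 100 mM KCl can conceal an activation defect seen at 140 mM, even in endonuclease-dependent repair. This mutant already fails both assays at the same permissive concentration, so there is no apparent proficiency to challenge.

We will therefore analyze the existing gels as usual. For each assay, we will compute (mutant − background)/(wild type − background), give the mean and spread across at least three experiments, and report the mutant as defective at 100 mM total KCl.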